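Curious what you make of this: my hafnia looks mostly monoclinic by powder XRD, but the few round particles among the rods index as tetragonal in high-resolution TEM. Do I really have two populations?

Not necessarily. My best bet is that the round particles are monoclinic too, either rods standing on end or short rods that never grew. The two structures are closely related, and in some orientations their spacings and angles agree within the error of a Fourier transform from one small particle. Twinning, which is common in hafnia rods, can also mimic higher symmetry.

The quickest check is to compare the diameter of the round particles with the rod width, then tilt the grid by 20 to 30 degrees. Upright rods will lengthen, while spheres stay round. Use a sparsely covered area, because rods stand up more readily when crowded.

Next, reindex your existing images against both phases, calibrating on neighboring rods. Monoclinic hafnia has strong spacings near 3.15 and 2.82 Å, whereas tetragonal has one near 2.95 Å. Fringes near 5.1 Å argue against tetragonal, but those around 2.5 to 2.6 Å fit either. Ask whether any monoclinic zone axis fits equally well, ideally for ten or more particles in different orientations. Record new images at low dose, since the beam can change the phase.

A real tetragonal minority is still plausible, particularly if the round particles are only a few nanometers across, because small size favors that phase and rods may transform as they grow. XRD could easily miss it, since it weights by volume. Run a slow scan from 26 to 35 degrees with copper radiation and look for extra intensity near 30.3, between the monoclinic peaks at 28.4 and 31.7. Allow for anisotropic broadening in any refinement, or the fit may invent a second phase.

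If it remains ambiguous and matters to your work, enrich the small particles by size-selective precipitation and repeat the XRD, or use X-ray pair distribution function analysis. Until then, I would report the sample as monoclinic, with occasional round particles of unconfirmed phase.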